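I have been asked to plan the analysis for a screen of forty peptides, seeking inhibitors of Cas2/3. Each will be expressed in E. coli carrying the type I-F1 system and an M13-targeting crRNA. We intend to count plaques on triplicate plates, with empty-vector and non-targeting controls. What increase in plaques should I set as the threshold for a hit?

A threshold presumes that blocking this one step moves the final number. If something else can maintain the same outcome, even a perfect block may go unnoticed. I am reminded of human cells that still stain faintly for a sugar structure after losing its supposedly essential chaperone, probably because a relative fills in.

What could fill in here? Cascade will go on binding the phage DNA while Cas2/3 is inhibited. I would discard real inhibitors, and any hits might well be acting on Cascade. The non-targeting control would promise a wide assay window only because it removes binding too.

In this system, Cascade suppresses M13 without any Cas2/3, so unchanged protection cannot show that the enzyme is still working, whatever threshold I pick. I will propose transformation with a multicopy plasmid carrying the protospacer and PAM, scoring non-target over target colonies per microgram in at least three independent experiments. Cascade alone partly interferes with plasmids, so complete inhibition should lower the ratio to the Cascade-only value, and not to one. I will measure that baseline and the uninhibited system first, confirm that their gap comfortably exceeds the scatter, and set my threshold within it.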